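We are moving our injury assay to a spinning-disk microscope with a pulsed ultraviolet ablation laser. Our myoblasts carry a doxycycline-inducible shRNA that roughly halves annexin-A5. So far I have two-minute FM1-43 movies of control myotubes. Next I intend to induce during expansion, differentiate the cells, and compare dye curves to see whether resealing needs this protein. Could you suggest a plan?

Induce only after differentiation has started, since early annexin loss can prevent fusion, and confirm depletion by staining. On this microscope too, incomplete silencing may make roughly half your short movies impossible to call, hiding failed repair. Use gridded dishes, record each target's position, and photograph it again an hour after ablation. Compare the fraction of all wounded myotubes that have vanished with that in doxycycline-treated scrambled controls, whatever their curves showed. Experience elsewhere is mixed, so verify that uninjured cells stay put and that remaining targets pass a viability stain.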